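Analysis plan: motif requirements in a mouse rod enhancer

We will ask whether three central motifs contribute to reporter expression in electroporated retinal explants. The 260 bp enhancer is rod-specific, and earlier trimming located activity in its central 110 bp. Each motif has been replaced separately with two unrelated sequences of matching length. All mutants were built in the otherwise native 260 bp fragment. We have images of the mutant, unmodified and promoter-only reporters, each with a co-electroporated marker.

A rushed analysis can wrongly assign the behavior of a trimmed core to the entire enhancer. That risk arises when flanks are removed and then presumed replaceable, since an independently active core may shut off between substituted flanks. Our mutants retain both native flanks at their original spacing. Trimming served only to nominate motifs, so a standard comparison of mutant and wild type is appropriate.

We will identify marker-positive cells while blinded to construct and measure rods and other cells separately. For each explant, we will divide background-subtracted reporter intensity by marker intensity, then subtract the promoter-only value. Relative rod activity will be the mutant value divided by the unmodified value from the same batch. Animals will be the biological replicates, and we will report confidence intervals.

A motif will count as contributing if both replacements reduce rod activity, and as required if both reduce it to the promoter-only level. Disagreement between replacements will be reported as unresolved. Conclusions will apply to the 260 bp reporter, and no additional flank constructs are needed.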